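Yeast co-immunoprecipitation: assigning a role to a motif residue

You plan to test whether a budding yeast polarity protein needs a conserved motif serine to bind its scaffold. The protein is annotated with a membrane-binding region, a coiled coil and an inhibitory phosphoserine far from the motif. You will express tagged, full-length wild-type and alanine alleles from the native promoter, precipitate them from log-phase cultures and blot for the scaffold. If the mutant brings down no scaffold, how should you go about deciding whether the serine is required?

Retest the mutation with the inhibitory site made unphosphorylatable, and measure phosphorylation at that site. An empty lane alone cannot separate a lost contact from increased inhibition.

The indirect route is known for human GEF-H1 overexpressed in HEK293T cells. Its S399A mutant loses detectable IKKε binding at least partly because inhibitory S886 phosphorylation rises, and adding S886A brings binding back. For a yeast protein at native levels, treat this as a possibility to test.

Set up the comparison as follows.

1. Build four strains with the same background, tag and promoter. They should express wild type, the motif mutant, the inhibitory-site alanine mutant and the double mutant.
2. Grow them to the same density alongside an untagged control. Lyse them cold, with protease and phosphatase inhibitors.
3. Save inputs and perform all the precipitations in one experiment.
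4. Blot the precipitates for bait, scaffold and the phosphorylated inhibitory site. You will need to obtain or raise a site-specific antibody, and the inhibitory-site mutant serves as its negative control.
5. Divide the scaffold and phosphorylation signals by precipitated bait.
6. Compare each single mutant with wild type. Above all, compare the double with the inhibitory-site mutant, since removing inhibition may increase binding by itself and make a partial rescue look complete beside wild type.

Then match your result to one of these patterns.

- If the motif mutant is more phosphorylated and the double binds as well as the inhibitory-site mutant, the loss points to regulation.
- If the double binds more weakly than that reference, the serine is not essential but may contribute.
- If binding returns although the motif mutant shows no extra phosphorylation, suspect compensation for a separate defect.
- If binding stays absent, a lost contact, misfolding and another regulatory site all need considering.

Whenever the double reproducibly recovers scaffold above background, record the motif serine as not essential for binding.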